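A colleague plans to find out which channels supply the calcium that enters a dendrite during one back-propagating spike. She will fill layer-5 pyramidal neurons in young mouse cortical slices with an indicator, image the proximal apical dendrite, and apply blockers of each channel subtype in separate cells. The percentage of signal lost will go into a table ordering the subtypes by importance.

The spike in this design is free to change when a drug arrives, yet the table assumes that the unblocked channels see the same voltage throughout. At this site, blocking N-type channels removes BK potassium channel activation, so the spike widens and calcium rises by roughly a quarter. Real N-type influx is hidden. ML218 with NNC 55-0396 removes about a third of the signal but also lowers the spike. That could exaggerate the T-type contribution, although most of the loss may be genuine.

The most important addition is to compare spike height and width at the imaging site before and after every blocker, alongside a vehicle control. Labs working in different preparations get different results, so she needs her own recordings. One way is to load 0.2 mg/mL of the voltage dye JPW1114 for 30 minutes, repatch without dye and image at 20 kHz. She should average four trials per condition, align the traces on their peaks and pool across cells.

If calcium rises, or the spike widens within 0.5 ms after its peak, she should block BK with local 1 μM iberiotoxin, add the calcium blocker, and compare calcium with that in iberiotoxin alone. For N-type channels, the blocker is 1 μM ω-conotoxin-GVIA, and the test is needed even if calcium initially fell or stayed level, because coupling could mask part of the loss. She can expect a fall of around a fifth. This estimates influx during an already broadened spike, which may differ from the normal share. A rise that persists points to another cause. The test does not settle the T-type question.

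She can enter an approximate share wherever a selective block lowers calcium and leaves the local spike intact. The other entries should be headed "drug-sensitive fraction", and the ranking should be dropped.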